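A toxicologist would naturally assume that dying kidney cells announce themselves by releasing their injury marker. Yet in perfused chips, some compounds kill cells while that marker stays flat, possibly because they also suppress its shedding.

An immunologist might likewise trust a missing cytokine to mean that T cells ignore healthy tissue. Those cells can still be discharging their granules, which probably takes less stimulation. In both fields, the reporting step has conditions of its own, and real events slip past.

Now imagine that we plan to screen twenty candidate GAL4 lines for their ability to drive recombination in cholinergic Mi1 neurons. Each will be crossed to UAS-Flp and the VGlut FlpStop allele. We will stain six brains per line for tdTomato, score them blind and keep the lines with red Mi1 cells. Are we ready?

Our event is inversion, and our announcement is a protein made from inside VGlut, a gene for glutamatergic neurons. Like the marker and the cytokine, it can go missing, and we would throw away even our best drivers.

So we aren't ready. Having its own UAS doesn't guarantee that a reporter lights up. The VGlut allele labels no Mi1 cells, probably because it is silenced with the surrounding gene. Screen with ChAT or Rdl, which label most of them, and add UAS-GFP so that you can count red among green. And before you blame the VGlut stock, try it with nSyb-GAL4 and UAS-Flp, where it should label many other neurons.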